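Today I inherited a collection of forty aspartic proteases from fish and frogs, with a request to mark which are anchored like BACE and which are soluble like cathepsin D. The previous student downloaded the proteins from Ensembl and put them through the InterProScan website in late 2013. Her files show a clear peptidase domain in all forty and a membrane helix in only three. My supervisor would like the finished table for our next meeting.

I should run TMHMM and SignalP myself on all forty before calling any of them soluble. Back then, the website could quietly skip transmembrane results for anything identical to a UniProt entry, reportedly over licensing, and Ensembl proteins can easily be identical. Altering just one residue was enough to recover the predictions, so a conservatively edited copy is my fallback if I can only use InterProScan. Her domain hits remain usable, but the thirty-seven blanks stay "undetermined" until I have a fresh prediction on a complete sequence for each.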